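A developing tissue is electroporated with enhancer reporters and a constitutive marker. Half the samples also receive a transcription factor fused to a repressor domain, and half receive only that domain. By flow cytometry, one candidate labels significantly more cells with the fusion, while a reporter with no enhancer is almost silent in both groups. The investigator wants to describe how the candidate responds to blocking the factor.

**Is specific upregulation established?**
No. Such fusions can raise unrelated enhancers as well, sometimes two- to fourfold. That range is thinly supported, so measure your own background.

**Doesn't the silent reporter exclude this?**
No. It measures leakiness and can miss an effect on working enhancers.

**What would settle it?**
Test an active enhancer from an unrelated cell type, outside the factor's specific control, with both effectors. Divide the candidate's fusion-over-repressor fold change by this enhancer's. Claim specificity only if the result clearly exceeds 1 in two independent experiments.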